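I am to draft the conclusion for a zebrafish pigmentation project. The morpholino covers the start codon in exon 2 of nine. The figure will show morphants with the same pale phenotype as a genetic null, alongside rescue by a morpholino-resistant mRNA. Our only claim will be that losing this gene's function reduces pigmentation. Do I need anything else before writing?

A target inside an internal exon can cause skipping in zebrafish, even when it includes the start codon. If I wanted to attribute the pale embryos specifically to blocked translation, I would need RT-PCR across that exon, compared with control-injected siblings.

But our claim is simply loss of function. Either a splicing block or a translation block would fit it, and the matching null and the rescue tie the phenotype to this gene. Telling the two routes apart would not change my sentence. I will write the conclusion as planned.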